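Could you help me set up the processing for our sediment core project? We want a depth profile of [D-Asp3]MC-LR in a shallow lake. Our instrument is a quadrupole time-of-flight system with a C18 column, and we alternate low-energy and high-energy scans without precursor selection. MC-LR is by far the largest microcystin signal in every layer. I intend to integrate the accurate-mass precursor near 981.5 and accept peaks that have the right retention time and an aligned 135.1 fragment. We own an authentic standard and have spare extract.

Use some of that extract for targeted MS/MS, because your present criteria cannot distinguish the analyte from its closest isomers. MC-LR can be accompanied by dmAdda variants, in which the absent methyl belongs to the Adda backbone. They have exactly the formula of [D-Asp3]MC-LR, can share its retention on C18, and still form 135.1 and 213.1. Your profile could therefore be too high by an amount that changes with depth.

First, select 981.5 in the quadrupole. This matters because MC-LR itself produces several of the diagnostic fragments, and its large peak lies close by. Optimize collision energy with your standard.

Second, make the essential change by quantifying on the 539.3 product and requiring 375.2 as qualifier. This pair places the missing methyl where [D-Asp3]MC-LR has it. Use 599.4 as additional evidence, and extract each ion at its accurate mass.

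Third, plot 553.3, 361.2 and 585.3, each 14 Da from one of those ions. If all three rise together inside your analyte peak, dmAdda variants are indicated.

Fourth, check the chromatography. [Dha7]MC-LR gives 539.3 too, although it gives 361.2 in place of 375.2. It should run approximately with MC-LR, and your slightly earlier analyte must be resolved from it.

Fifth, find the quantitation limits of the selective fragments in sediment extract. They are less intense, so deep layers may need longer accumulation times or further concentration. Label any layer measurable only through the precursor or 135.1 as summed isomers.

Finally, build individual calibration curves for 539.3, 375.2 and 135.1 and apply them to actual core extracts. Expect the first two answers to agree. A larger third answer suggests concealed isomers, which clean standards would never show.

I cannot predict how much your sediments contain. Abundance data are sparse and the variants were assigned without authentic standards, so confirm the fragment patterns and elution order on your instrument.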